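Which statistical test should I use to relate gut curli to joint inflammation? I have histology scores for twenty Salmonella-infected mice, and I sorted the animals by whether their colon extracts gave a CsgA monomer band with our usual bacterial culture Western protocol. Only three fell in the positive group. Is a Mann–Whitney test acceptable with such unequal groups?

Recheck your groups before testing anything. Culture protocols use one formic acid treatment, which can leave tissue curli stuck in the well, so your negatives may include positives. Take washed SDS-insoluble pellets from every mouse through three rounds of 90% formic acid (use a hood), an hour at −80°C and 24 hours of lyophilization. Leave the wells on during transfer, and score dimer as well as monomer. Treat well-only samples further before classifying them. Validation is limited, so include uninfected tissue and confirm that repeated rounds move signal into bands. Check bacterial loads too, because light colonization can escape detection.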